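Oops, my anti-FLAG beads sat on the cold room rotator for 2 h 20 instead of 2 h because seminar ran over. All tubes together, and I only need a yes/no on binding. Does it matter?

No, it doesn't matter. Two hours is a convenient convention, and anti-FLAG incubations at 4 °C routinely run anywhere from one hour to overnight. All your tubes had the same extra 20 minutes, so the comparison with your negative control holds.

Note the actual time in your notebook, then wash and elute as usual.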